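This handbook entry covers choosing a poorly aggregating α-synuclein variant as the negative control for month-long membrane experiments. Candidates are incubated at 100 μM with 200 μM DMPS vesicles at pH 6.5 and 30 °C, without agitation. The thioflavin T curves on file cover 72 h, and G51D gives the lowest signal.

1. Retest every candidate for at least 400 h, reserving 600 h. An apparently ideal control can idle for 200–300 h and then exceed the wild-type signal 50-fold.
2. Set wild type's plateau under 1% of full scale, because saturation would disguise later growth.
3. Take a starting circular dichroism spectrum, then spectra and electron micrographs every 200 h. Steady fluorescence can conceal structural change.
4. Accept a control only if fluorescence and structure both remain negative for the whole month you need. Expect G51D to fail.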